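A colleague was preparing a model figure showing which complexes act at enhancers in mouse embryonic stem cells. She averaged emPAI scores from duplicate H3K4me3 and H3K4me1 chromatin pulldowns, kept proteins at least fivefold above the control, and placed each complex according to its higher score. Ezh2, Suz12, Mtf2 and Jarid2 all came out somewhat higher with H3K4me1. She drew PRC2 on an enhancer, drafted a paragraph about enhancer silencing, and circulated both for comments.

Flag all PRC1 and PRC2 subunits as unreliable before placing any complex in the figure. These pulldowns register the marks over a protein's entire territory. PRC2 spreads around bivalent promoters, through chromatin similarly poor in H3K4me3 and H3K4me1, so a slight H3K4me1 lead is expected without any enhancer preference. Four agreeing subunits offer no protection, because they occupy the same fragments. PRC1 needs the flag even if it tips toward promoters.

The enhancer-silencing paragraph should go, and the legend should describe PRC2 as possibly binding around repressed promoters. She should show H3K4me3/H3K4me1 ratios throughout and leave other near ties unassigned.

To check the placements, she can correlate binned ChIP-seq signal for available proteins with each mark, examine whole domains with several kilobases of flank, and take her near-tie cutoff from the margins of the wrong calls. That local check matters because the bias has been characterized only under narrow conditions. Unflagged complexes with clear margins can stay where she drew them.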